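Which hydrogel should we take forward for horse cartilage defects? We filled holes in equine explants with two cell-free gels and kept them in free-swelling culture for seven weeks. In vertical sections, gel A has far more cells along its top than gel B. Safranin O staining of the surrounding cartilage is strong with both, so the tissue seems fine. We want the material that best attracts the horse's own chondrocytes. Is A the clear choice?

Look at the cartilage surface before choosing. Safranin O can stay bright while the outermost layer, the lamina splendens, peels away. That breakdown apparently liberates chondrocytes, which spread onto whatever lies nearby. Gel A might just sit in more degraded tissue, while B might preserve it.

Have someone unaware of the groups revisit each counted section and score the articular surface from end to end. Smooth earns 0, loss of the lamina splendens 1, moderate superficial erosion 2 and total surface loss 3. Include day-zero tissue, and note cells spreading over the cartilage too.

Plot count against erosion with one point per explant. Report the overall gel difference and the difference among similarly eroded explants. A has a better case if it leads with equal or less erosion, although proliferation could contribute. If its lead comes with worse surfaces, suspect release. Without overlapping scores, you can't tell.

The idea comes from correlations in bovine tissue, results elsewhere are mixed, and the matched comparison is unvalidated. See whether it holds across several horses.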